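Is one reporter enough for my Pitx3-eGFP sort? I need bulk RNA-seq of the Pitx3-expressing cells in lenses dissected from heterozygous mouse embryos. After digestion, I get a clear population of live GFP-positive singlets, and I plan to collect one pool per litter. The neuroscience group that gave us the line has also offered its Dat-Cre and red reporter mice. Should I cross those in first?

Go ahead with GFP alone and skip the cross. The extra reporter matters when people want dopamine neurons from adult midbrain. There, Pitx3 also marks Dat-low neurons, about half of them non-dopaminergic, which can dominate after dissociation and sorting. That calls for a second marker and a check against sections.

You are starting from dissected lenses, which contain none of those neurons, and Pitx3 expression itself defines your target. Set the gate with reporter-negative lenses, run your normal post-sort purity check, and use the independent litters as replicates.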